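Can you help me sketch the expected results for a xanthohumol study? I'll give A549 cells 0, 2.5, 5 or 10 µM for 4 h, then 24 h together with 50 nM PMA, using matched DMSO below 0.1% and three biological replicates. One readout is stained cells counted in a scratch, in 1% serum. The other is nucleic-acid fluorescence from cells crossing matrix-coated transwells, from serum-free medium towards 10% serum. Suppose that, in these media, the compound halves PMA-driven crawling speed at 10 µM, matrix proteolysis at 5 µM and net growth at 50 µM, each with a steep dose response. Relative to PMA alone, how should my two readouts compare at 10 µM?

Let's start with what each assay demands. To enter a scratch, a cell has to crawl. To cross a coated transwell, it has to crawl and clear matrix. At 10 µM, we have half the crawling speed and are at twice the half-inhibitory concentration for proteolysis. Taking Hill slopes of 2–4 as a rough meaning of steep, we keep about 6–20% of proteolysis and at least 96% of growth.

Now, what else do our materials do? Xanthohumol is hydrophobic, so serum albumin, plastic and matrix can all take it up, and the 10% serum below the insert could act as a sink. To erase the difference between assays, that would have to cut exposure severalfold beyond what we have assumed. Our potencies already apply in these media, and the cells start in the dosed, serum-free compartment, so that is unlikely. We should still put compound and PMA in both chambers.

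Could this yellow compound distort the fluorescence? It absorbs mainly near 370 nm, away from the usual green nucleic-acid dyes, and little remains after the cells are rinsed and lysed. The DMSO is low and matched, PMA is common to both groups, and growth is barely affected, so none of these should create a difference in cell number.

Finally, the coating might be thin enough for cells to squeeze through without digesting it. That would pull the transwell result towards the scratch result, but a continuous matrix layer should make proteolysis matter substantially.

So at 10 µM we should sketch the scratch count at roughly 50% of PMA alone and the background-subtracted transwell signal clearly lower, roughly 5–25%. The exact value depends on how strongly proteolysis limits crossing, and any PMA-independent movement will lift both figures somewhat. Invasion should be suppressed more than migration, with little contribution from reduced growth.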